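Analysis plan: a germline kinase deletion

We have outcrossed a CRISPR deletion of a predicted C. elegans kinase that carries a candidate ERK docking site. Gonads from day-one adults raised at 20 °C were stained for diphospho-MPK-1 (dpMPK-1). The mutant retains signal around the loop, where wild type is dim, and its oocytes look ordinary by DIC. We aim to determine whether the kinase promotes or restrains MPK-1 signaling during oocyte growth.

We will assign direction from genetic interactions and the location of the signal. Loop staining alone could give us the wrong sign. Loss of rskn-1 also adds dpMPK-1 there and leaves oocytes normal, yet it suppresses activated Ras and enhances weak mpk-1. A substrate that both relays the signal and feeds back on it could behave this way, although that mechanism is unproven.

1. We will prelabel each genotype with a different marker antibody, pool the gonads for dpMPK-1 staining, and image them on one slide with exposure set on wild type. Early pachytene, midpachytene, the loop and proximal oocytes will be scored separately.

2. We will compare those scores with oocyte size. Ras-driven small oocytes are attributed to precocious activation in early pachytene. If our excess is confined to the loop and oocytes are normal, we will not predict enhancement of Ras. Because the kinase may be an ERK substrate, suppression is a serious possibility.

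3. As the primary test, we will cross the deletion into weak mpk-1 and let-60 gain-of-function backgrounds. Further enlargement of mpk-1 oocytes, together with relief of the small let-60 oocytes, will mean that the kinase promotes this output. The reverse will identify an inhibitor. Other patterns will be reported as unresolved.

4. Wild type, singles and doubles will all be compared at 20 and 25 °C, since even null phenotypes can depend on temperature.

5. We will check the assignment against phosphorylation of the MPK-1 substrate HTP-1 and look for pachytene nuclei beyond the loop, which would fit reduced signaling.

We will not use lip-1 as a high-signaling standard, because laboratories disagree on the direction of its germline effect. If included, it will get its own regional and output measurements. The rskn-1 precedent rests on one allele and mostly qualitative imaging, so we take no expected effect size from it.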